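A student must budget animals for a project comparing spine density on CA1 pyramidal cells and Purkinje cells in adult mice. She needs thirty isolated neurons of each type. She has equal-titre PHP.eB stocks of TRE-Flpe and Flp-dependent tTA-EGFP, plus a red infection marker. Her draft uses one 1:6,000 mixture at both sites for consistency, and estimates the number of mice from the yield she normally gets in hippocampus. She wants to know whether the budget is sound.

Green cells are those in which stray Flpe expression has launched a self-sustaining tTA loop, and the chance of that depends on cell type as well as on genome copies.

**Question 1. Can hippocampal yield predict how many mice she needs for the cerebellum?**

No. Promoter activity, TRE leakiness and copy number differ between the two populations. CA1 suits Flpe driver:amplifier ratios from 1:10,000 to 1:1,000, whereas Purkinje cells need about 1:30, some 30–300 times more driver. Her shared mixture could use up every budgeted animal and give almost no Purkinje spines to count. She should aim for isolated, bright cells at both sites, which requires different mixtures.

**Question 2. What should she prepare?**

She should compute each ratio as (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). Every tube gets 3 µl of undiluted EGFP amplifier, 1 µl of twofold-diluted marker and 1 µl of diluted driver. A 2,000-fold driver dilution preserves her CA1 ratio. For cerebellum, dilutions of 3.3-fold, tenfold and 33-fold give approximately 1:10, 1:30 and 1:100. She should not make the sparser mixtures by diluting the richest one, because that also removes amplifier, and switching on declines nonlinearly with genomes per cell.

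**Question 3. How does she reach a defensible animal number?**

She injects about 250 nl of each cerebellar mixture into replicate mice and images native fluorescence at three weeks. She then counts green cells among red Purkinje cells. Bright red with scarce green means more driver is needed, while faint red suggests a delivery or tropism problem. She picks the ratio that separates arbors slightly off the injection centre and counts usable cells per mouse. Dividing thirty by that yield gives a minimum, which she raises as needed for replication across animals. Around a tenth of transduced Purkinje cells may label at 1:30, but that expectation is weakly supported, so her own pilot should set the budget.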